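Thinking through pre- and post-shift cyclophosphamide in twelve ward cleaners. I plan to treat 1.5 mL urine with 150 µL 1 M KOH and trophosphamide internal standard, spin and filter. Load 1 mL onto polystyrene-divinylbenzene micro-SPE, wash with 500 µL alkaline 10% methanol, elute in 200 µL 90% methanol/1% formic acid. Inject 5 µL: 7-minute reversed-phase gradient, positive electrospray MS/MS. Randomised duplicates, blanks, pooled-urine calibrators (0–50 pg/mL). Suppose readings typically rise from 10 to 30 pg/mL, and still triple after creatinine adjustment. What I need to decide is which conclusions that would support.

My detector responds to ions with cyclophosphamide's retention time and mass transitions, and I read that signal relative to trophosphamide. So I need to ask whether the ratio could triple with no extra drug in the urine.

Co-eluting urine components could suppress or enhance ionisation. Trophosphamide elutes later, so it won't correct this perfectly, and pooled calibrators only capture the average matrix. But to manufacture my result, the relative response would have to shift threefold, in the same direction, across most of the cleaners. After an alkaline wash that removes salts and many acids, with gradient separation and only 5 µL injected, I'd roughly expect differences of tens of percent. The obvious systematic cause would be more concentrated urine after work, yet the rise is unchanged by creatinine adjustment, so concentration is similar at both times. Matrix effects could blur individual values, but are unlikely to explain the tripling.

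Could the signal come from somewhere else? An unrelated compound would have to match both retention and fragmentation, and reagent background would appear in the blanks and at both time points. Drug falling from hands or clothing into the cup would look genuine, but it would have to happen in most post-shift collections, which is unlikely with ordinary handwashing and clean containers. Without uptake, I'd expect flat or falling pairs as any earlier dose cleared.

I'd conclude that urinary cyclophosphamide rises about threefold across the shift, supporting recent occupational uptake in these cleaners. The pre-shift 10 pg/mL, provided it is above my quantification limit, is compatible with carry-over from earlier shifts. I couldn't infer the route, the responsible task, the health risk or the total dose, since only part is excreted unchanged and excretion continues after work. The result would justify reviewing surface contamination, cleaning practices and protective equipment.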